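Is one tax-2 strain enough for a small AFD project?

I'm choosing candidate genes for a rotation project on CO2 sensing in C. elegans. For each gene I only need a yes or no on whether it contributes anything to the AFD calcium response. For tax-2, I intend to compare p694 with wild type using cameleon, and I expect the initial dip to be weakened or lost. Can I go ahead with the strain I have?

Yes, p694 will do. The time to worry about this allele is when you want to say that a surviving part of the response doesn't need tax-2. It is a promoter mutation, and the late rise grows in it while disappearing from recordings of the null, ot25. Anyone assigning that rise to a pathway needs the null, along with equally dim wild type to show that the rise would be detectable.

You're only asking whether the gene contributes at all. Both alleles impair the response, with each appearing to lose the dip and leave some activity. Whichever is right about the late rise, your answer stays the same.

Record 10–20 worms of each genotype over a few days at identical settings. Measure the dip as (Rf − R0)/R0, with R0 the YFP/CFP ratio 30–10 seconds before CO2 arrives and Rf the ratio 10–30 seconds afterwards. Keep those windows narrow, because averaging the whole pulse mixes opposing phases.

Use your existing strain, and mark tax-2 as a contributor when its dip is reduced relative to wild type.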